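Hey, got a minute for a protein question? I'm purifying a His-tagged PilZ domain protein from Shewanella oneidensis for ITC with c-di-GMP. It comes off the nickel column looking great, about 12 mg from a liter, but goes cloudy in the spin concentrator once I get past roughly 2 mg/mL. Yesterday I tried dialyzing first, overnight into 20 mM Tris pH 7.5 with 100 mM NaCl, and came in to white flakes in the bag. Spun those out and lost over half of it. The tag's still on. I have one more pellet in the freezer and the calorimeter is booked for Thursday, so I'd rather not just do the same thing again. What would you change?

I'd raise the salt, add glycerol and skip the concentrator. You probably don't need 2 mg/mL: ITC usually takes 20 to 30 µM in the cell, only 0.3 to 0.45 mg/mL for a 15 kDa protein.

1. Fix the buffer first, since low salt is the likeliest cause of the flakes. Try 25 mM HEPES pH 7.5, 300 mM NaCl and 5% glycerol, plus 0.5 mM TCEP if there are cysteines. Calculate the tagged protein's pI and keep the pH at least a unit away.

2. Test before thawing the last pellet. Use yesterday's surviving protein to compare 150, 300 and 500 mM NaCl at two pH values, with and without EDTA. Leave aliquots for a few hours at the ITC temperature, then spin and measure the soluble protein.

3. Deal with leached nickel, which can bridge His tags as imidazole is removed. Rescue by EDTA would point to this. Add 1 to 2 mM to the fractions after elution.

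4. Exchange the buffer straight away, by size exclusion or a desalting column, to remove imidazole and EDTA. Dilute rich fractions to about 1 mg/mL, and try a small portion before committing the rest. If you must concentrate, mix between short spins, because protein piles up at the membrane.

5. Leave the tag on unless nothing helps. Then cleave it if you have a site, or try 50 mM each of arginine and glutamate. Don't stabilize the prep with c-di-GMP, which would occupy the sites you want to measure.

Purify Tuesday or Wednesday and keep it at 4 °C. On Thursday, spin it, remeasure the concentration and start with 20 µM protein against 300 µM c-di-GMP made in the same batch of buffer, with a ligand-into-buffer control. If solubility is still limiting, 10 µM often works for a tight binder.

Check A260/A280 too. A value well above 0.6 can mean nucleic acid or copurified c-di-GMP, which would distort your stoichiometry.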